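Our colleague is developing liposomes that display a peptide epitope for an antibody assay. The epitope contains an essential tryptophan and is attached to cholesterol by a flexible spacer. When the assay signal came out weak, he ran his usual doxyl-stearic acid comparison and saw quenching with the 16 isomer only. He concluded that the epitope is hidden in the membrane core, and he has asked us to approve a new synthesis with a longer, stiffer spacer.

Hold the order, because the redesign addresses a burial that has not been shown. A tryptophan in the core would ordinarily be quenched by both isomers. The 16-doxyl group is mobile enough to visit the interface, which is probably how it quenches residues that remain in water. His epitope could be 1–2 nm higher than he thinks, and no depth can be extracted from this result.

The deciding experiment is acrylamide accessibility. He should titrate the existing conjugate with and without liposomes, excite at 290 nm, and fit I₀/I = 1 + Ksv[Q]. Here I₀/I is initial over remaining fluorescence, and [Q] is acrylamide concentration. A hidden residue should show a steep fall in Ksv, while an exposed one should keep roughly three-fifths or more. Untagged epitope belongs alongside it, because moderate losses can occur with no binding at all.

Next he should compare emission spectra. Brightening with a blue shift would support his interpretation. A maximum around 350 nm, unchanged brightness or a red shift would oppose it. The conjugate may cluster in buffer, so liposomes can even increase exposure.

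He must also show that the epitope is attached, since loose peptide appears equally accessible. Using liposomes stained with di-8-ANEPPS, he should measure R, the 455/525 nm excitation ratio at 670 nm emission, across peptide concentrations [P]. Fitting R/R₀ = 1 + A[P]/(Kd + [P]), with R₀ measured before peptide addition, gives the maximal fractional change A and apparent dissociation constant Kd.

If the epitope binds and stays accessible, its tryptophan belongs at the surface, and he should seek another cause for the weak assay. If strong protection and spectra both indicate burial, redesign is reasonable. That can happen when a peptide's own hydrophobic residues insert.

This reading rests on a single family of flexibly linked peptides, and probe mobility does not wholly account for the missing 5-doxyl effect. He should therefore also verify that his liposomes took up both isomers.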